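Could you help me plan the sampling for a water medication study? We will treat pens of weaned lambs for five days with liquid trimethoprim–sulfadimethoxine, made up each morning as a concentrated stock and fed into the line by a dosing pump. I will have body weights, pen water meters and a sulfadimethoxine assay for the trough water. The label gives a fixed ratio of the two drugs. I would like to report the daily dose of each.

Add a trimethoprim assay. Most of that drug can go missing before the trough while sulfadimethoxine is near target and the stock looks uniform, so the label ratio could overstate its dose more than tenfold.

Sample several troughs before each renewal and 1, 4, 8 and 12 hours later. Compare each drug with its target, then multiply its measured concentration by litres drunk and divide by the pen's total body weight.

Why would it go missing? Precipitation is the best guess, since deposits build up and water dissolves only about 0.4 g/L of trimethoprim. That is unconfirmed, and binding to pipes or biofilm could also be responsible. The cause affects which remedy you try, weaker stock or cleaner lines, but neither is proven and both need a repeat assay. Your sampling stays the same. The loss is known from one product in one system, and these samples will show whether yours shares it.

Consider also that weaned lambs get very little oral trimethoprim into their blood. Use sulfadimethoxine alone through a 10% pump if your question allows it, and otherwise measure both drugs.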